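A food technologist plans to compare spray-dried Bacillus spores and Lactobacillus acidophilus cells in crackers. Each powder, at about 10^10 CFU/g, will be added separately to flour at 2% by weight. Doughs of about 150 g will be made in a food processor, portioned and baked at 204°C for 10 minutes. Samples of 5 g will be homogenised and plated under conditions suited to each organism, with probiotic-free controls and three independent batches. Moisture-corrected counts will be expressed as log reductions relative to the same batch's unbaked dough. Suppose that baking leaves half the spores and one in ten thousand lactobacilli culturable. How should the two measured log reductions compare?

I'll start with what the plates would see. Adding 2% powder gives about 2 × 10^8 CFU/g of flour, or roughly 10^8 CFU/g of dough. Half the spores would leave about 5 × 10^7 CFU/g, and one in ten thousand lactobacilli about 10^4 CFU/g. Could the lactobacilli fall below detection? A tenfold homogenate would give roughly 100 colonies from 0.1 mL, so they remain comfortably countable, and the probiotic-free controls would reveal any competing flour organisms.

I also wonder whether uneven mixing could make a rich or poor portion look like survival or killing. Each 5 g sample should contain several tens of milligrams of fine powder, which means a great many particles, and a food processor should distribute these well through only 150 g of dough. I would roughly expect portion differences of tens of percent, or about 0.1 log. That could blur the small spore loss, but erasing the contrast between the organisms would take a sampling error of about 5,000-fold. Mixing is not plausibly that bad. Comparing with the same batch's dough also cancels differences in starting dose, while the moisture correction removes the concentrating effect of drying.

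So I expect the measurements to reflect the supposed survival: about 0.3 log reduction for the Bacillus spores and about 4 logs for L. acidophilus. The lactobacillus reduction should be about 3.7 logs greater. The spore figure may be hard to distinguish from no loss, but the spores' much better survival should be clear.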